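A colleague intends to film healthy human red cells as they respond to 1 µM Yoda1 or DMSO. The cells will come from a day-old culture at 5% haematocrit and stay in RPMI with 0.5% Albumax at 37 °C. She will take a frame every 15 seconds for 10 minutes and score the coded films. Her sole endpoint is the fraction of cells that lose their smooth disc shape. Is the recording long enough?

Ten minutes suits this endpoint. Yoda1 raises calcium and changes red cell shape within minutes, and it does so in RPMI/Albumax too.

A short experiment in this medium becomes misleading when the question concerns water loss. Under these culture conditions, 1 µM Yoda1 needs roughly 6 hours to produce detectable dehydration. Someone who ran osmotic fragility after a few minutes could therefore wrongly decide that the cells never dehydrate, and would need 6- and 24-hour samples to see it happen.

She is scoring shape alone, and that response falls inside her recording. Extending the culture overnight or adding fragility curves would contribute nothing to the fraction she wants to report.

The rest of the design fits as well. The DMSO films account for changes caused by solvent, handling or the chamber surface, and coding the films keeps expectation out of the scoring. Frames 15 seconds apart are close enough to follow a change that unfolds over minutes. She should record as planned and report the result as shape change relative to vehicle.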